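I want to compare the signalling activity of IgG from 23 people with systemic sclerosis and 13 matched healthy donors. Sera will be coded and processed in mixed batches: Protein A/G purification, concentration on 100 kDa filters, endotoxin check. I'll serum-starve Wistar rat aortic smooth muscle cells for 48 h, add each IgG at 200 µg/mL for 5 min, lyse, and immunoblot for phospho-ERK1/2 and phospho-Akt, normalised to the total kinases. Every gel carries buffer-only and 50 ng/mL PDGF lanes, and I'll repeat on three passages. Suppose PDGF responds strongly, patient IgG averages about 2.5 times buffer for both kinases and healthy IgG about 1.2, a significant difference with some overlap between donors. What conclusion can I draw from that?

Following the IgG from serum to well, I first ask what could travel with it. Serum growth factors such as PDGF would activate both kinases within five minutes. However, Protein A/G washing removes most other serum proteins, and free PDGF, at about 30 kDa, is below the filter's nominal cutoff. Enough would have to survive purification and dilution, preferentially in patient samples, to produce the gap. I think that unlikely, and endotoxin is checked separately.

The column captures all four IgG subclasses, and dosing at equal concentration corrects for differences in yield. The filter does retain aggregates and immune complexes, though. Aggregation caused by handling should be similar across coded, mixed batches, and the healthy value of 1.2 suggests it contributes little. Complexes originating in patients could contribute, but they would be part of a real difference between the IgG fractions.

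At the cells, I wonder whether human antibodies might signal simply by recognising rat antigens. Healthy donors also have such antibodies, and their IgG raises phosphorylation only about 20% above buffer, against 150% for patients. General cross-species reactivity would have to be much stronger in patients to explain that, and I see no particular reason to expect it. Repeating the assay in human vascular smooth muscle cells would establish how well the finding transfers, but the comparison within rat cells is fair.

I would conclude that purified IgG from people with systemic sclerosis induces, on average, about twice the acute ERK1/2 and Akt phosphorylation seen with healthy IgG in these cells (2.5 divided by 1.2). The PDGF response confirms that the assay worked, and the overlap is consistent with activity varying between donors. This supports disease-associated stimulatory activity in the IgG fraction, while identifying the receptor or showing a role in patients' vascular disease would take further experiments.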